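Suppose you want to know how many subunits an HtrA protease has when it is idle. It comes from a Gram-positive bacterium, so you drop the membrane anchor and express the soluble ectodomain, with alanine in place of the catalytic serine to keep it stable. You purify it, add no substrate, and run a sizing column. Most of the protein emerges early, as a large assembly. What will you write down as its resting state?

Most people would report that assembly, perhaps after refolding the protein to shed any bound peptides. But the serine substitution can itself change the subunit count, turning a monomeric enzyme into a preparation that is mostly hexamer. Refolding cannot rule this out, because your refolded protein still carries the alanine. We know this effect from only one enzyme, and its cause is unsettled, so check yours directly.

Put the serine back, keeping the same tag and boundaries, and purify both versions natively. Will the wild type destroy itself? Try it and see, because these ectodomains can survive purification. Confirm that it is full length on a gel and cleaves β-casein. Then run both proteins on a calibrated column at equal concentrations, and divide apparent mass by sequence mass. A ratio near one, or slightly above, suggests a monomer. That is a reasonable answer here, however many trimers you have seen in textbooks.

Write down the state of the intact, active, substrate-free wild type. Anything found only in the other sample is mutant-associated.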